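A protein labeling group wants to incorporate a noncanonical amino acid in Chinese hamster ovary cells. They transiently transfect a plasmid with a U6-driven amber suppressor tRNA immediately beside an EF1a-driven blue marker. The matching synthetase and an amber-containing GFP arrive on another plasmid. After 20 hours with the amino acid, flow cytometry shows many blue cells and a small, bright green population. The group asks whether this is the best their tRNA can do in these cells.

**Question 1. Do abundant blue cells and bright green cells show that the tRNA gene is working at full capacity?**

No. U6 uses Pol III, and a strong Pol II cassette on the same plasmid can reduce the share of cells with suppressor activity severalfold, leaving as few as one or two in a hundred. Marker expression and the intensity of the remaining positives may barely change. The loss shows up in how many cells respond, so recognizing it requires comparison with a tRNA plasmid lacking the cassette.

**Question 2. What should the group build and compare?**

They should give the tRNA its own plasmid, free of Pol II markers, synthetase genes and resistance cassettes, and co-transfect the blue marker. Turning the marker around is a poor bet because tandem and convergent arrangements both suffer. If linkage is required, they can test a weaker promoter.

They should then compare the marker-free tRNA plasmid, the existing construct and the separated pair at equal copy numbers, balancing total DNA with promoterless filler. Synthetase, reporter and amino acid stay constant. A marker-only condition establishes background, while an inactivated marker cassette distinguishes transcriptional activity from added size. Both early and at the labeling endpoint, they should calculate the green percentage among all live cells and assess brightness independently.

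**Question 3. How should they scale the work, and how certain is the prediction?**

Pending those results, they should assume about ten times fewer positives from a combined construct than from the tRNA alone. The harvest equals the positives wanted divided by the product of positive fraction and recovery. Collecting 4,000 at 1% positive and 40% recovery takes one million cells.

The prediction rests on sparse evidence from human cells within 20 hours, with tRNA output inferred from readthrough. Their own comparison must establish whether hamster cells behave similarly and whether separation helps.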